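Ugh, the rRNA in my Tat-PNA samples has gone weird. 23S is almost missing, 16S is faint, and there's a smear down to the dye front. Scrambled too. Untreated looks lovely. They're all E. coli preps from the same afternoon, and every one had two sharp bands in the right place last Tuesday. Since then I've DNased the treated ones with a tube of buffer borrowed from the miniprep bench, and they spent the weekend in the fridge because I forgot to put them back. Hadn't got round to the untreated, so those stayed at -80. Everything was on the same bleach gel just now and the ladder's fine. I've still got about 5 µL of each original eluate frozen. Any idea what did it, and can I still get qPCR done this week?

The likeliest culprit is RNase A in the borrowed buffer, since miniprep benches are full of it, and the weekend in the fridge gave it time to work. If you heat-inactivated the DNase without EDTA, magnesium-driven hydrolysis could also contribute. The PNA is very unlikely to be responsible, as those preps were intact on Tuesday.

Yes, qPCR this week is realistic from the frozen eluates:

- Bin the degraded samples and retire that buffer. Clean your pipettes and use fresh water, buffer and DNase, as the enzyme may be contaminated too.
- Test the new reagents on spare untreated RNA for 30 minutes at 37 °C and run a gel. A parallel tube with the borrowed buffer would confirm the cause.
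- Dilute 1 µL of each original eluate to check concentration and integrity.
- DNase equal amounts of all samples together, including untreated, in about 10 µL. Inactivate as directed and reverse transcribe the same day. Around 100 ng per RT is plenty, with some saved for no-RT controls.

If RNA is short, 10 to 20 ng per RT usually works for reasonably expressed genes. If the originals have degraded too, repeat the treatment with fresh controls, because comparing degraded with intact RNA can fake a knockdown.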